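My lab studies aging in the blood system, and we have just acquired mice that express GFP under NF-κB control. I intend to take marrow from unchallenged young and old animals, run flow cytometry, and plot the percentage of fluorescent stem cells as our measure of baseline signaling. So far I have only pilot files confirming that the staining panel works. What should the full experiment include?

Build it around endogenous measurements, because your planned plot could point the wrong way. Old stem cells can have higher baseline signaling yet be GFP+ less often. Possibly their chronic activity is too faint for the reporter, and those that signal strongly mature out of the gate. Support for these explanations is limited, so test your own line.

Give first priority to freshly isolated cells. Assay p65 phosphorylation at Ser536 in the pooled lineage-negative Sca-1+ c-Kit+ fraction, and Il6 expression plus surface IL-6R and TLR4 in stem cells. Record GFP separately for stem cells and multipotent progenitors in every mouse.

Next, verify that the reporter still switches on in old cells, using eight hours of LPS (200 ng/ml) and Pam3CSK4 (1 µg/ml) beside untreated aliquots.

Then sort positive and negative stem cells at each age, grow 500 of each in methylcellulose for twelve days, and replate 5,000 cells.

If endogenous activity rises as GFP falls, report increased signaling. Preserved induction and disproportionately poor replating by old positive cells would suggest that activated stem cells are being lost.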